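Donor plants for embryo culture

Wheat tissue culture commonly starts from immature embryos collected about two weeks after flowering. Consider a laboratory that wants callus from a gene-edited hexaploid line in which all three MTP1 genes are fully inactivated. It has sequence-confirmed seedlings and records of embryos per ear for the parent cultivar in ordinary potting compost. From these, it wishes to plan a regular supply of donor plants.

The parental records are a poor guide, because these donors may yield no embryos in compost. Loss of MTP1 removes the zinc buffer in the stem nodes, allowing an ordinary supply to sterilise both anthers and carpels. Hand pollination is therefore no remedy. Halving soil zinc is also inadequate, although the plants reach normal height.

Donors should be transferred as seedlings, with all compost rinsed from their roots, to equal volumes of sand and perlite. They are then fed three times weekly, for the rest of their growth, with an otherwise complete nutrient solution containing 0.005 µM ZnSO₄ and buffered with 2.5 mM MES at pH 5.8. Pollen that blackens in iodine just before anthesis indicates recovery. Starchless pollen calls for an anther zinc measurement before the solution is altered.

The response is known only from chemically induced mutants of one cultivar. An edited line should first be checked in a small batch beside wild-type siblings, and the same behaviour should not be presumed in other cereals.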